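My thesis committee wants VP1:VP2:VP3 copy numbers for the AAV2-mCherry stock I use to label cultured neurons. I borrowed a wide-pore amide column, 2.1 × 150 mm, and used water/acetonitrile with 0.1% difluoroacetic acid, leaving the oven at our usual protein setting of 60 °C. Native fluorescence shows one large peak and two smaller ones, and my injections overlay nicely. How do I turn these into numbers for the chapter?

You will need another run, with the oven near 25 °C. Heat makes VP1 and VP2 merge on this phase, and the software hands part of VP1 to its neighbor. Your VP1:VP2 ratio could be about twofold low, even with perfectly overlaid injections.

Load at 85% acetonitrile, then try 64.5% to 58.5% across 21 minutes at 0.1 mL/min. The peaks will arrive later, ordered VP3, VP1, VP2. Keep any bump between the first two separate, as it is probably modified VP3.

The temperature advice is not broadly validated, so compare your stock at 25, 45 and 60 °C. Take the setting that best resolves VP1 from VP2 with acceptable recovery and carryover.

Then divide each area by its protein's tryptophan count, divide each quotient by the sum of the quotients, and multiply by 60. Present these as estimates, checked by intact mass spectrometry if possible. Should the two smaller peaks still overlap without that check, give your committee their combined value.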